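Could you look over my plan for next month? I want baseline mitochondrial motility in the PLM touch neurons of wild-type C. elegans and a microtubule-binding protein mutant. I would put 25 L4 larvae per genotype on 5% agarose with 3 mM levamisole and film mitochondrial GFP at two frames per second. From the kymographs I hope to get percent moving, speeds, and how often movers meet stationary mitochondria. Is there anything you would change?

The 3 mM levamisole is what catches my eye. In L4 posterior touch neurons, expect about two mitochondria in five to move with it, against one in five under a membrane without it. The drug raises that fraction even when the mount stays the same, though I can't tell you how. Your pads would also give more encounters with stationary mitochondria than drug-free restraint, and anterograde speeds lower by around a quarter. My money is on the drug for that slowing, with the mount as the outside chance. All three of your readouts are affected, so here is what I would do.

First, get a microfluidic device with a flexible PDMS membrane and load the larvae in drug-free buffer. Trapping at 14 psi works.

Second, settle on the pressure, the stretch of axon and the threshold for calling something moving, and apply them to both genotypes.

Third, inspect movies from each genotype before collecting the full set. Residual jitter has to stay below your threshold, or a more restless strain will seem to have more transport. Small, faint movers must be equally easy to see in both, or the dimmer strain will seem to have less.

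Fourth, calculate the number moving divided by the total for each worm, and compare genotypes using those per-animal values. Report anterograde speed and retrograde speed apart from the fraction, and count encounters in the same movies. If you make any levamisole recordings along the way, keep them out of these averages.

Finally, state the restraint and pressure with your results. I do wonder whether pressing on the worm quiets some movement that levamisole brings back, so I wouldn't advertise the number as that of a freely crawling animal.

Keep your sample size and frame rate, and run both genotypes drug-free under the membrane.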